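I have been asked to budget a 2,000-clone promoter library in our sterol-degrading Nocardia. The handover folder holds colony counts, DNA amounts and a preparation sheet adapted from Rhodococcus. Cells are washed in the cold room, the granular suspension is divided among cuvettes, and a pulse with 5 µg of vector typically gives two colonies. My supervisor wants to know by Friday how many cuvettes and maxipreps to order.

Simple division gives me 1,000 cuvettes and 5 mg of DNA, but that assumes the preparation is sound. The word "granular" bothers me. Cold washing can clump Nocardia even if it suits Rhodococcus, and cells inside granules are probably screened from the plasmid. I could be budgeting around an avoidable loss.

Before ordering, I will divide one unchilled culture. Each half gets three water washes and one in 10% glycerol, with one half kept ice-cold and the other at room temperature. I will match their final densities, give them equal time on ice, examine them microscopically and pulse them identically, alongside no-DNA controls. Efficiency is colonies divided by both the micrograms used and the fraction plated. I won't normalize to survivors, since an entire granule counts as one.

The evidence for this change is too thin to supply a multiplier, so I need independent repeats and PCR confirmation. Then I can divide 2,000 by the confirmed transformants per pulse from the better preparation and add a margin. Friday's figure will have to be provisional.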